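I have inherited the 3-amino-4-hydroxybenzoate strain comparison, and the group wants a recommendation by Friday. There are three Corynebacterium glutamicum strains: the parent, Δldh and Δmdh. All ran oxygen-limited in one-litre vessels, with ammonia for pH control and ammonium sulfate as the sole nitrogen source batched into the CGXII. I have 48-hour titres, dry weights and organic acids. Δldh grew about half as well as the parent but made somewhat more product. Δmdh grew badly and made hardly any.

Ranking on growth would discard both mutants, so I will first divide each 48-hour titre by dry biomass, checking absolute titre in case a small denominator flatters anyone. That keeps Δldh and drops Δmdh.

It is tempting to write "redox imbalance" beside Δldh, but this recipe has no urea, and adding it can close most of such a growth gap. Less acid means less ammonia pumped in. I can estimate that nitrogen in g/L as 14 × (lactate + acetate + 2 × succinate), with acids in mol/L. Even an adequate nitrogen budget would not settle things, since CO2 from urea might also help. Neither explanation is proven, and the evidence is slim, so I need my own runs.

I will book parent and Δldh in replicate, each with and without 5 g/L filter-sterilised urea, at identical agitation, aeration and volume, with acid ready. If growth and glucose uptake recover, I will recheck succinate and acetate, which may rise. Friday's recommendation is provisional until both strains have been compared in urea-supplemented fed-batch on titre, yield and volumetric productivity.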